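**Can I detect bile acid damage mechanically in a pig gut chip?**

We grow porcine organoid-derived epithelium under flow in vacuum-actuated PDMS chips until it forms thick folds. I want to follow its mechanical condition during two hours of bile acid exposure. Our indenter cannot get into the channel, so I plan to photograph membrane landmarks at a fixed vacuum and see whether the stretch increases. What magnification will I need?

**Best answer**

Frame rate will probably help you more than magnification. The final stretch is set almost entirely by the silicone, and losing the whole epithelium may not visibly change it. Look at how quickly the chip springs back.

A plausible model is τ ≈ (η_device + η_tissue)/(k_device + k_tissue), where η is damping and k is stiffness. Cells can enlarge the numerator while barely touching the denominator. A thick, mature gut lining can make recoil take about half as long again, although generic monolayer properties would suggest a few percent at most.

1. Apply several vacuum levels and check that steady strain is proportional to pressure. The analysis assumes a standard linear solid.
2. Hold about 10% stretch until it settles, then vent abruptly. Record at least ten frames per second for five seconds or more, watching focus as the membrane moves vertically.
3. Turn landmark spacing L into strain, (L − L₀)/L₀, using the resting spacing L₀.
4. After any immediate jump, fit ε(t) = ε_rest + A·exp(−t/τ_c) and look for patterns in the residuals. Because your pump controls load, τ_c is a retardation time.
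5. Take several releases before dosing and at each time point. Follow untreated chips for the same two hours.
6. Finish with about an hour of trypsin, verify that the cells are gone, and measure again without altering the vacuum lines. This captures the delay from PDMS and plumbing.
7. Report τ_c against each chip's stripped value. Damage should shrink the gap by more than the variation between releases and chips.

Evidence across labs is mixed, and what holds for Caco-2 may not carry over to pig cells. First check that healthy and stripped chips separate, and compare any decline with junction staining. If they overlap, examine maturity and venting speed. The number describes the whole assembly, so it cannot give you the tissue's Young's modulus.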